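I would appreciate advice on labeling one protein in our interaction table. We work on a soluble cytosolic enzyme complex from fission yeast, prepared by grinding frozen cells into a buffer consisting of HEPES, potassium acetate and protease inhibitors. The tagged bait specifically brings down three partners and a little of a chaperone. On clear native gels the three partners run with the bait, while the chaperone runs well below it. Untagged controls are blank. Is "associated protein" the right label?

Most people would begin by listing the three co-migrating partners as subunits and the chaperone as associated, and that is the right plan here.

The label would be premature for a membrane complex extracted with detergent. Solubilization can pull away a true subunit while the remainder holds together, so one would try lower concentrations before interpreting its absence from the band. Your complex is soluble and your buffer contains no detergent. That route to losing a subunit is closed, and there is nothing to titrate.

Go ahead with the table. Record specific co-precipitation for all four proteins and co-migration for the three partners. Describe the chaperone as associated with the bait but undetected in the stable complex under your conditions, and show its native lane next to the bait and the untagged control. You need not wait for a reverse pull-down, since neither outcome would alter that wording.

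These assays do not behave identically in every laboratory, so check that an independent lysate gives the same picture before you finalize the entry.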